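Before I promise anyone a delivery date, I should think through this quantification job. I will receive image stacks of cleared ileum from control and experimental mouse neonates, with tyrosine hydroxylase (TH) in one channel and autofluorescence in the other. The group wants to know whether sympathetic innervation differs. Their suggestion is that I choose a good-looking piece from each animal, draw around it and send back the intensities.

A quick table of those intensities would treat every piece as the same anatomy, and appearance cannot tell me that. Cleared neonatal mouse ileum can be missing some outer wall while looking intact by eye and nearly so in micrographs. The myenteric plexus sits between the longitudinal and circular muscle, so it goes when that coat goes. A loose outline would also take in the axon bundles arriving from the mesentery, which are intensely fluorescent.

All this rests on what images and reconstructions show, without numbers for the effect on TH. Bundles may push a reading up and plexus loss may pull it down, although losing dim muscle could leave intensity per volume unchanged or higher. So screening for low outliers will not do. Nor do I know how common the damage is, which rules out getting by on a few spot checks.

Here is what I need to do:

1. I will reconstruct a 3D surface from autofluorescence for every stack, since that channel shows tissue regardless of its innervation.
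2. I will view each surface from all sides and mark where the outer wall is absent and the submucosal plexus lies exposed.
3. If the preparation differs from iDISCO with light-sheet imaging, I will confirm suspected gaps by following the muscle coat through orthogonal autofluorescence slices.
4. I will retain only regions in which both plexuses are complete. This is where most of my attention belongs.
5. I will trim incoming bundles, mucosa and gut contents from those regions.
6. I will sum the TH intensity in what remains and divide by its volume.

This costs some tissue and some hours, but it makes the samples anatomically comparable whichever way the errors would have run. I will quote a date that allows manual review of every stack, and deliver TH intensity per volume of retained wall.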